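It is tempting to call a protein cytosolic because it stays in the supernatant when permeabilized cells are spun. Yet small transport vesicles stay there too, and their enclosed cargo gets counted as free. A much faster spin separates them.

In membrane simulations, calcium ions at the depth of the lipid headgroups look bound. Some are still wrapped in water, however, and only counting direct contacts distinguishes them. In both cases, sharing a location is mistaken for sharing a state.

**Exercise.**

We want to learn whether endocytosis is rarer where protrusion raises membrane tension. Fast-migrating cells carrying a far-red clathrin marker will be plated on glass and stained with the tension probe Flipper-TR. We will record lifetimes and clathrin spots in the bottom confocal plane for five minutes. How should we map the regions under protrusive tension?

**Solution.** Any such map assigns signal by position, and one position can hold two populations whose readings get blended. At the outline, the slice probably includes free membrane rising from the glass, just as the supernatant includes vesicles. Simply selecting high-lifetime pixels would label the whole perimeter as protrusive and pair clathrin spots with the wrong regions.

Adhered membrane on glass has a lifetime about 0.25 ns below free membrane, and even still or retracting edges show an actin-independent rim of 1–2 µm. No spin can remove this neighbour, so measure its contribution in actin-arrested cells of matching shape. Classify edge sectors as advancing or retracting at ±0.2 µm/min, bin lifetime to at least 10 µm inward, and subtract the arrested profile. Map protrusive tension where a roughly linear decline continues beyond the rim.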